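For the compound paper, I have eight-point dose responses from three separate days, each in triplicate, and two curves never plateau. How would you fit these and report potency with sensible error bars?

I'd fit each day separately with a four-parameter logistic against log concentration, then average the three log IC50 values (or EC50s, for activation). Your n is three, because the triplicate wells only measure variation within a plate. Normalise to each plate's controls and average the triplicates before fitting. Fix the baseline at the vehicle value if it is poorly defined, and inspect the residuals and Hill slopes.

Report the geometric mean IC50 with a 95% confidence interval. Calculate this as the mean log value plus or minus 4.30 times its standard error, then back-transform. It will be asymmetric and probably wide, which is fair for three experiments. Mean pIC50 with SD is a good, compact alternative. Make any comparisons between compounds on the log values, paired by day if they were run together.

For the two incomplete curves, a free fit is guessing the plateau, so its IC50 is unreliable. If they clearly pass 50% and a control defines the full effect, fix the plateau at that value, provided the compound could plausibly reach it, and mark the estimate as constrained. Otherwise, report the interpolated concentration giving 50% of the control response as an absolute IC50. If they never reach 50%, give the IC50 as greater than the highest concentration tested, alongside the effect at that concentration. Don't average those limits with fitted values. If the two curves are single days for a compound that otherwise plateaus, a global fit with shared plateaus and separate daily IC50s is better.

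In the figure, show the mean and SD of the three daily means, ideally with the individual days visible, and stop the curves at the highest dose. State all constraints in the methods.

If a central claim rests on those two curves, repeat them with two or three extra half-log steps and matched solvent. Check solubility and viability first, since precipitation can mimic a plateau and toxicity can hide one.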